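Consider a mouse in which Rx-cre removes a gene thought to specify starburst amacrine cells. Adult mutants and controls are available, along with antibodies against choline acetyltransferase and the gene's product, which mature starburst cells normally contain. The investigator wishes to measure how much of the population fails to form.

The choice of section plane can decide the answer. Rx-cre recombination may be complete nasally and patchy elsewhere, in which case a conventional dorsoventral section passes through many cells with an intact gene. For a cell-autonomous requirement:

observed fractional loss ≈ true fractional loss × fraction recombined.

An indispensable gene can therefore appear merely helpful.

Mark each eye's orientation before enucleation and note which side it came from. Establish where the protein is absent in oriented wholemounts, without reference to starburst numbers. This step matters because the nasal pattern rests on limited observation and may differ between colonies.

Where the pattern holds, section nasotemporally through the optic nerve head. Calculate loss as 1 − (mutant density ÷ control density), using nasal fields at matched eccentricity, and present temporal fields separately. Verify the deficit with a second starburst marker.

Finally, double-label the remaining starburst cells for the gene's product. Those that contain it escaped recombination. Only those that lack it are evidence that the type can persist without the protein.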